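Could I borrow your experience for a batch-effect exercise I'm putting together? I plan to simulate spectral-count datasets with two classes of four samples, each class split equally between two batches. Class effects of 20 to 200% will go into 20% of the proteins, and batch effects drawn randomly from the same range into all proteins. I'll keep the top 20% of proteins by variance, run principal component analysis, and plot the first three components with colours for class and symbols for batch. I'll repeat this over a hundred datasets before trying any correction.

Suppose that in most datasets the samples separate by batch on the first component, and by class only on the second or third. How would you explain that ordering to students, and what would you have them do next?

Let's count where we put the variance. With 1,000 proteins, batch shifts all 1,000 and class shifts 200, by similar amounts. Batch therefore contributes roughly five times as much. Because each class is split equally between batches, the two sample contrasts are orthogonal, and PCA can largely separate them.

Could the variance filter reverse that? It keeps 200 proteins and favours those carrying both effects. But class would only draw level if nearly all the survivors had class effects. Raw count variance also depends strongly on abundance, so many batch-only proteins will survive. If roughly 30 to 50% of those retained carry class effects, batch still leads by about two or three to one.

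Could counting noise bury class? At 20 counts, Poisson noise is roughly 22%, against a typical effect near 100%. Weak effects will disappear, but the combined signal should remain. Noise in abundant proteins, or an interaction from multiplying the effects, can occasionally push class to the third component.

So we tell students that the ordering is what we built in: PCA ranks variance regardless of biological importance, and batch touches more proteins. We then have them check each component against both labels, log-transform with a pseudocount, and correct by centring each protein within batch or using ComBat. After repeating the filter and PCA, class should usually move to the first component. Finally, they should test the original counts with batch and class in the model, scoring recovered and false hits against the known truth.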